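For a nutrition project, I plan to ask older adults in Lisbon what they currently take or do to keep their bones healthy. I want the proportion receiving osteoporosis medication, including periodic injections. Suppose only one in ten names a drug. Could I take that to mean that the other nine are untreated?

An open question records only what people volunteer. Among women at selected African sites, asking about each contraceptive afterward can roughly double implant and injectable reports. Results differ between labs, and for bone drugs this is a risk I need to check. I'll pilot describing and asking about every unnamed treatment with everyone, keeping those answers separate. Additions might be missed treatment or overreporting, so with consent I'll compare how often pharmacy records confirm prompted and volunteered reports. If a gain holds up, I'll keep the prompts and publish both estimates.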